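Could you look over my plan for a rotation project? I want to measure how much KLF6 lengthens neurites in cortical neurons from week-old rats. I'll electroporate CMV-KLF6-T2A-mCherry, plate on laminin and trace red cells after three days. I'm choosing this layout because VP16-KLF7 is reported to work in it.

Change the plasmid. In these neurons, KLF6-2A-mCherry promotes less growth than untagged KLF6 and can appear inactive, for reasons unknown. Untagged KLF6 adds roughly a third to neurite length. Expect to forfeit most of that, although this estimate has little evidence behind it. The relative's success doesn't validate your construct, which would need its own comparison with the untagged gene.

Keep your neurons and timing, include an EBFP control matched for backbone and total DNA, and confirm elevated KLF6 by immunostaining. Electroporate four parts untagged wildtype KLF6 with one part separate EGFP plasmid.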